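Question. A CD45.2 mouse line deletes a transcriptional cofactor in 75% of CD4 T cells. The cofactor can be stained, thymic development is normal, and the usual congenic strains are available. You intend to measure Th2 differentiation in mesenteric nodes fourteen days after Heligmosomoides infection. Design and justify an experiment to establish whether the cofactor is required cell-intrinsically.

Model answer. This differentiation is partly collective, since responding cells secrete the cytokine that induces it. If a mutation silences most contributors to such a loop, the remainder may receive too little stimulation to show what they can do.

Here the quarter of cells that escape Cre are tempting controls. However, they can fail together with the deleted cells, probably because IL-4 runs short. Finding the two alike would invite the conclusion that the cofactor has no intrinsic role, when equal failure does not exclude one. Separate, equally infected controls would reveal whether escapers were impaired.

The decisive design places mutant cells among enough competent ones to restore the response. Reconstitute irradiated CD45.1 hosts with equal amounts of CD45.1/CD45.2 control and CD45.2 mutant marrow. The expected gene-sufficient fraction is 1 − md, where m is the mutant share and d is deletion efficiency, giving 1 − 0.5 × 0.75, or 62.5%. Prepare control-only chimeras too, and wait at least eight weeks before infection.

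Gate live single CD4 T cells by donor, exclude host cells, and use the cofactor stain to keep escapers from diluting the mutant result. Compare GATA3+ IL-4+ frequencies by a paired test. Impaired mutant cells beside responding controls establish an intrinsic defect. Normal responses from both suggest that any defect in the original line was environmental. If both respond poorly, repeat with less mutant marrow.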